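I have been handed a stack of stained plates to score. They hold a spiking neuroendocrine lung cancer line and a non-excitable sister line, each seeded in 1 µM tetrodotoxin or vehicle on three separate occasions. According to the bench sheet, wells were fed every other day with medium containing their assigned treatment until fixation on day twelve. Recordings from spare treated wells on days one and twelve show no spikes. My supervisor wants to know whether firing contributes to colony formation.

I should compare treated and vehicle colony counts directly within each run, and read the difference as the effect of the block.

I would hesitate if the cells had been silenced for a day and then grown in plain medium. Excitable cells can compensate during silence and overshoot when released, so a supposedly inhibited group may really have been stimulated. Here, though, every feed contained the drug, and the cells were still silent on the day they were fixed. They never had a period of release in which to rebound. These plates need no extra arm to answer the question.

I will cover the labels, set one minimum colony size and count every well. For each line and run, I will average the replicate wells and divide the treated mean by the vehicle mean. Then I will report those ratios with their uncertainty, taking the independent run as the unit.

If the spiking line makes fewer colonies while its sister is unaffected, I will write that firing promotes colony formation in this line in culture.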